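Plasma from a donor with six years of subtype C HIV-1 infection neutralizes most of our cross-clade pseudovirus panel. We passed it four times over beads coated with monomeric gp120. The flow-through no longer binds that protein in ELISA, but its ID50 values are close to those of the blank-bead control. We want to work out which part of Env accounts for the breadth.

Suppose the beads capture a fraction f of the neutralizing activity. If activities add, treated ID50 ≈ control ID50 × (1 − f), so control/treated ≈ 1/(1 − f). A ratio above two counts as depletion.

Now f depends on binding to recombinant monomer, whereas neutralization depends on binding to viral trimers. Antibodies to the N332 glycan supersite can neutralize yet escape capture, perhaps through trimer preference or glycan differences. A ratio near one therefore cannot exclude that site, even with a negative ELISA.

It follows that you must test the site on the virus, whatever adsorption shows. Because neighboring glycans can substitute, use both single and double supersite knockout pseudoviruses. Calculate parent ID50/mutant ID50 and look for losses in more than three backgrounds, preferably across subtypes. Test apex positions 160, 166, 169 and 171 alongside. Rank sites by median loss and fraction of viruses affected, letting consistent knockout effects outweigh failed adsorption.

Up to about half of N332-dependent broad plasmas may resist depletion, but laboratories disagree, so compare both ratios in your own samples.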